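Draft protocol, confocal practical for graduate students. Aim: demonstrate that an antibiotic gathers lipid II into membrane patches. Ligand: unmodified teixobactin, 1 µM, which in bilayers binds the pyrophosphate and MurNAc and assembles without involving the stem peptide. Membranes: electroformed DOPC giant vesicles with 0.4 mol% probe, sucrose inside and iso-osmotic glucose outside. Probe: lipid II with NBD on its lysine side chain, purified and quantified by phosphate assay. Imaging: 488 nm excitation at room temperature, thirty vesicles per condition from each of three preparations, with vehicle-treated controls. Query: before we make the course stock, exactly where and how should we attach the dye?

The dye must leave intact both the surface that teixobactin recognizes and the anchor that holds lipid II in the membrane. This argues against modifying the pyrophosphate, MurNAc or the undecaprenyl chain. The lysine at position three of the stem peptide lies outside those regions, and the stated assembly mechanism does not involve the stem. A small label there should permit both binding and clustering.

Labeling removes the lysine's positive charge, and NBD can associate with the membrane interface. Neither effect seems likely to create visible patches at 0.4 mol% in DOPC, which is fluid at room temperature, and the vehicle controls would expose any such tendency. NBD may partly quench itself when concentrated, but recruitment also depletes the surrounding membrane, so patches should retain contrast. The aim is to show redistribution, which does not require brightness to be proportional to concentration. Excitation at 488 nm is suitable, although NBD bleaches readily while students focus.

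The chemistry is also favorable. In lysine-type lipid II, the peptide's amino terminus is joined to MurNAc and both sugar amines are acetylated, leaving the lysine side chain as the only free amine. An amine-reactive reagent should therefore give a defined product without protecting groups, and there is no evident need for a spacer.

The proposed probe is very likely to work as drafted. Attach NBD directly to the epsilon amino group of lysine three. A practical route is to react lysine-containing UDP-MurNAc-pentapeptide with excess NBD fluoride in borate buffer near pH 8 with some acetonitrile, in the dark. Purify the labeled precursor, then convert it to lipid II using MraY, MurG, undecaprenyl phosphate and UDP-GlcNAc. Purify and quantify the stock as planned, allowing for two phosphates per molecule, and keep laser power low during the practical.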